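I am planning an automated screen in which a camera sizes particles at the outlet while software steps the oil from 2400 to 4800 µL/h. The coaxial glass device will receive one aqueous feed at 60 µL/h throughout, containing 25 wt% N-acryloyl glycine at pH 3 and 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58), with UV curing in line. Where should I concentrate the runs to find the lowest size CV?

Your screen holds the most damaging variable fixed. With 0.1 wt% powder, expect a CV upward of 50%, plausibly because so much surfactant unsettles droplet breakup. Remake the feed with 0.001 wt%. Fit enough illuminated tubing for about 20 minutes at your fastest flow, which takes conversion past 90%, and prolong the exposure ahead of adding initiator if the camera shows debris. With that feed, oil at 4800 µL/h gives a CV near 15%, so put most of your runs at 2400–3600 µL/h, where it is near 5%.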